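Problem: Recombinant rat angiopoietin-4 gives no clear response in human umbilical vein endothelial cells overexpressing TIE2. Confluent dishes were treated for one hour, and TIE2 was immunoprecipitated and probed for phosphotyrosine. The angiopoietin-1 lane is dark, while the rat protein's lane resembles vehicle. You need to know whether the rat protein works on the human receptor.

Most people first repeat the blot with more ligand and extra time points. That may fail too, because a weak agonist can activate just a little TIE2 at cell-cell junctions, and lysis mixes this pool with all the rest.

Remedy: Measure the junctions directly.

1. Treat confluent coverslips for one hour, titrating from a few hundred ng/mL. Include vehicle, angiopoietin-1 and angiopoietin-2, which recruits TIE2 with little activation.
2. Fix and stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei. Keep imaging settings identical and unsaturated.
3. With the phospho channel hidden, outline several hundred randomly chosen contacts per condition.
4. Subtract background and divide phospho-TIE2 by total TIE2 in each outline.
5. Compare with vehicle over at least three independent experiments, counting each as one replicate.

A reproducible increase with a flat blot indicates weak, junction-localized agonism. Report inactivity under these conditions only if imaging is also negative and the controls worked. This readout has been tried on few ligands, so confirm your signal's specificity by TIE2 knockdown.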